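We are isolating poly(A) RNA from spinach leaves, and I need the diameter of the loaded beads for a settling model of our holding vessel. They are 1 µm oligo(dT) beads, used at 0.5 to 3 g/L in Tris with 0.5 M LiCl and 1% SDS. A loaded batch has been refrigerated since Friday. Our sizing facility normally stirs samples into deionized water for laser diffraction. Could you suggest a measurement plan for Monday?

Ask the facility to measure in your process buffer, including the blank and any dilutions. RNA-loaded beads can agglomerate to roughly 3–6 µm within minutes in vigorously stirred water, with larger sizes at higher concentrations. In high-salt SDS buffer they stay near 1.1 µm, contrary to what charge screening alone predicts. Settling speed scales roughly with diameter squared, so the routine measurement could badly mislead your model.

1. Redisperse the batch. A weekend in the refrigerator can leave clusters of 5–10 µm even in lysis buffer. Before every run, probe-sonicate 0.4 L for one minute at about 50 kW/m³. Frozen or dried stocks need redispersion too, and freeze-dried beads may need ten seconds at about 1,350 kW/m³ in 15 mL.
2. Find that power setting beforehand by sonicating the same volume of water. Use P/V = ρ·cp·ΔT/Δt, where ρ is density, cp is specific heat capacity and ΔT/Δt is the warming rate. The milder setting corresponds to about 0.7 °C per minute.
3. Start at 3 g/L, where agglomeration would be fastest. Record the volume median immediately and every five minutes under stirring, and confirm by microscopy that the beads are single.
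4. Continue sizing during any settling or separation test. Cluster formation reduces turbidity without removing bead mass. If size rises, repeat the sonication or put the measured distribution into your model.
5. Compare binding capacity before and after sonication. It should tolerate the mild treatment, but the effects of stronger treatment and drying are unknown. Check RNA integrity by electrophoresis, since that is also unestablished.
6. Repeat the sizing in real leaf lysate and in your wash and elution buffers, as dilute solutions may resemble water.

This guidance comes from a single bead type carrying purified RNA. Linking by RNA and stabilization by SDS are likely but unproven, so add unloaded oligo(dT) beads and SDS-free buffer if you need the cause. Avoid plain carboxyl beads as stand-ins, because they stay single in water and would hide the effect.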